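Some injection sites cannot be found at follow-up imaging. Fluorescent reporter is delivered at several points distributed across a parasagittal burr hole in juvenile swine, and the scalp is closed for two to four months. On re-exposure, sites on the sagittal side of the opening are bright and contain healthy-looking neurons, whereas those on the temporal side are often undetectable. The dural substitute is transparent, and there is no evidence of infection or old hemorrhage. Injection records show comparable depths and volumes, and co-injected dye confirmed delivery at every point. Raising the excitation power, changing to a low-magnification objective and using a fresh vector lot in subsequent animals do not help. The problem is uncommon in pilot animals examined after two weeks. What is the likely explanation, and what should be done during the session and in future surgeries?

The likeliest explanation is that the temporal sites now lie under bone. A young pig's skull thickens and remodels while the brain changes little in size and tilts relative to it, so lateral cortex can be covered within one to three months while medial cortex stays visible. This fits the consistent direction, the dependence on survival time and the failure of optical and vector changes. New bone growing inward from the temporal edge may contribute.

During the session:

- Image the sagittal sites first, and compare the vessels and sulci with any surgical photographs. Landmarks displaced relative to the original rim indicate migration, whereas a narrowed opening with unmoved landmarks indicates ingrowth.
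- Use the visible sites, vessels and recorded spacing to predict the missing positions, then extend the craniectomy temporally a few millimeters at a time. Free the dura first, wax the bone edges and resecure the dural substitute.
- Survey under widefield fluorescence, removing any opaque membrane that separates easily.
- If nothing appears, mark the rim and section the tissue well beyond it, including the sulcal walls, before concluding that expression failed.

In future surgeries, photograph each injection against the vessels and navigate by that map. Cluster the injections in the sagittal half of the opening, spaced front to back, leaving room for the objective and avoiding the sagittal sinus and its veins. Plan a larger opening at follow-up, extended temporally. The safe margin is uncertain and may vary with breed, age and location, so record each site's distance from the rim at both surgeries. Two small screws beside the original rim will let you measure displacement and ingrowth separately. Where the experiment permits, an interval under a month or mature minipigs may reduce the problem.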